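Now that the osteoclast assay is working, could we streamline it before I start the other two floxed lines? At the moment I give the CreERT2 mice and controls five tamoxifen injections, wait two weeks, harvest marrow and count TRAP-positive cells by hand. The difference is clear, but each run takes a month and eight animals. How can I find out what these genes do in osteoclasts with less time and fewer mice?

Delete the genes in the dish with 4-hydroxytamoxifen. Splitting marrow from an untreated CreERT2 floxed mouse makes each animal its own control and cuts a run to about ten days. It also tests an intrinsic role more directly, because after body-wide deletion, marrow can carry the effects of altered stroma or hormones into culture.

1. Grow marrow macrophages in about 30 ng/ml M-CSF, giving half 0.5 to 1 µM 4-hydroxytamoxifen and half vehicle for 48 to 72 hours.
2. Wash it out, allow another two days, and confirm protein loss.
3. Replate equal numbers, around 5,000 to 10,000 per well in 96-well plates, with M-CSF and your usual RANKL, plus a submaximal dose so saturation can't hide an increase.
4. Treat CreERT2 cells without floxed alleles identically, since both the drug and Cre activation can affect osteoclast formation.
5. Image whole wells after TRAP and nuclear staining, and count in CellProfiler or Fiji, checking against a few hand counts. A plate-reader TRAP assay is a quicker screen but can miss fusion defects.

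Try this first on your current line, judging success by protein loss. If the difference disappears despite efficient deletion, it probably came from the animal's other cells, though a role in earlier progenitors remains possible. Then use three or four mice per new line. Freeze spare marrow for repeats.

If the other lines aren't yet crossed to CreERT2, transduce their floxed macrophages with Cre retrovirus or empty vector and skip the breeding. If a gene is needed for precursor growth, add the 4-hydroxytamoxifen later, with RANKL. Save injections for genes that merit a bone phenotype study.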